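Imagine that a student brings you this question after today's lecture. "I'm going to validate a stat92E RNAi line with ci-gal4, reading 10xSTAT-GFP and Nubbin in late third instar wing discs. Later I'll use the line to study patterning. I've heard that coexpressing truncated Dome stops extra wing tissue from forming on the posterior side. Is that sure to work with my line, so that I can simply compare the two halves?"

No, it isn't sure. That rescue works for dome RNAi, but it hasn't been established for stat92E RNAi.

Remember what you're up against. JAK/STAT restricts its own ligand, Unpaired. Knock down stat92E anteriorly and ligand expression rises, driving posterior signalling above normal and inducing wing tissue. Comparing halves then flatters your hairpin.

So validate the hairpin alone, since truncated Dome is itself an inhibitor. Raise driver-only larvae in parallel, image at identical settings, and divide each compartment's GFP by the mean for that compartment in controls. The anterior value tells you how well the line works.

For the patterning work, your check is whether the posterior has brighter GFP than controls or ectopic Nubbin. If it does, and you need this hairpin, try coexpression first and repeat that check. Use the posterior as a baseline only if it matches on both counts. If ectopic wing persists, drive UAS-domeΔCYT alone with ci-gal4 at 25 °C, confirm that the anterior reporter falls, and measure against your driver-only discs.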